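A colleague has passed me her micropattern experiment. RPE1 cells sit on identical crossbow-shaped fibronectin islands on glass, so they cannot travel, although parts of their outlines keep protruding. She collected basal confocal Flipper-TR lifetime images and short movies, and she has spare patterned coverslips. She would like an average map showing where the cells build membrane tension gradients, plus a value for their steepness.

Above all, I need a reference with the same outline and no actin activity, so that I can subtract it. I'll ask her to treat the spare patterns with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, then image cells that retain their shape.

Those cells should still show elevated lifetime in their outer 1–2 µm. Apparently the focal section at the boundary picks up unadhered membrane, which reads some 0.25 ns longer than membrane on glass. Protrusion contributes only around 0.2 ns, declining steadily over 10 µm or more. Simply comparing periphery with centre would make even idle edges look tense, and averaging more cells would only sharpen that ring.

Once I have the reference, the work goes in this order.

1. I align all cells to the pattern, average each condition, and subtract the arrested map from the untreated one. The shared rim should largely disappear.
2. I use the movies to mark protruding and retracting sectors, since shape alone doesn't establish activity.
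3. In the unsubtracted images, I bin lifetime every 0.5 µm by distance d from the closest edge.
4. I set a cutoff where the pooled retracting profile levels out, trying 2–3 µm first, and apply it everywhere.
5. For each cell's protruding sector, I fit τ(d) = a − G·d from there to 10–12 µm. If pooled profiles flatten earlier on these islands, I shorten the window for all conditions.
6. I give her the difference map and G in ns/µm.

The fitting range is a judgement from profile shapes, so it needs testing. Retracting sectors and arrested cells should have slopes near zero, and starting 1 µm deeper should leave G much the same. I'll also warn her that thin lamellipodia can mix upper and lower membrane beyond the rim, which subtraction may not fully remove.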